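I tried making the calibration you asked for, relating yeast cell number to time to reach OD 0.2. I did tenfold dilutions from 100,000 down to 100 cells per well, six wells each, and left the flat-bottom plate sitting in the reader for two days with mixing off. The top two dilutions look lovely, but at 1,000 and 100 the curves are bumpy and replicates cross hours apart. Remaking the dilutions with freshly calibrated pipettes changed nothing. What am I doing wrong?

Your pipetting is probably fine, and the likeliest cause is too few cells for unshaken wells. Yeast settle, and sparse cells grow into scattered microcolonies that the beam samples unevenly, whereas dense inocula form an even layer.

1. Look for colonies on the well bottoms, then resuspend and reread while the curves are bumpy. If replicates converge, patchiness is the cause.
2. Repeat with twofold dilutions from 100,000 cells, keeping those that give even lawns and overlapping curves. A starting cuvette OD600 near 0.01 usually works, but your limit may be lower. Use 200 µL with mixing off, since smaller volumes and simple shaking can clump cells.
3. For sparser samples, count colonies on agar, or test averaging several read positions per well.
4. If outliers are mainly at the edges, suspect evaporation and fill the perimeter with water.

Random sampling at 100 cells adds only about 10% variation, or roughly 15 minutes, so it cannot explain hours. Run your unknowns with the same volume and mixing settings as the new calibration.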